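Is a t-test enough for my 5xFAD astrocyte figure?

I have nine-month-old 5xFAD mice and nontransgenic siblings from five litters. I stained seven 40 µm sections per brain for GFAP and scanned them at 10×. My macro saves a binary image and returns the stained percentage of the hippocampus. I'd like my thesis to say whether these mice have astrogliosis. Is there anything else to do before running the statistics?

Yes, add a second measurement, which matters more than your choice of test. Your macro cannot distinguish GFAP gained in patches from GFAP lost in between. A mouse with pronounced focal astrogliosis could thus rank beneath its healthy sibling.

Provided your saved binaries are calibrated and share one threshold, you can reuse them. Have the macro call Analyze Particles with a 1400 µm² minimum, no maximum, no circularity restriction and mask output. Leave out watershed and hole filling. Try a few coded images first, adjusting the minimum until clusters survive and most individual astrocytes vanish, then freeze it.

Pool each brain's seven sections. Total coverage is 100 × positive area / outlined area, and clustered coverage is 100 × surviving area / outlined area. Graph both for the full hippocampus and separately for dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, because measures and regions can disagree. Include litter in your model and correct for multiple tests.

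Published results differ, and your totals may simply rise. Compare the filtered images with the scans and see whether slightly different settings change your answer. You will need an amyloid co-stain to call the clusters plaque-associated.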